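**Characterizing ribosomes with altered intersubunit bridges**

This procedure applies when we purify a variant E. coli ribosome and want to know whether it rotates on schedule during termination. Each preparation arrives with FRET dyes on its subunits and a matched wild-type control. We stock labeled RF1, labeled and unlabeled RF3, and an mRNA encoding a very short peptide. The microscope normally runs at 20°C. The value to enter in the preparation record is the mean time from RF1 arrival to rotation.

1. **Load both preparations with peptidyl-tRNA.** On first termination, wild-type ribosomes act as though rotation must await a slow activation, lasting about 30 s at 20°C. Ribosomes that rebind RF1 skip it. Timing those and adding peptide release can come out tenfold short and would miss any effect of the variant on activation.

2. **Match temperature and peptide.** Activation takes under 1 s at 30°C, so slight warming can imitate a variant's effect. A 13-residue peptide roughly halves the wait at 20°C.

3. **Acquire six-minute movies at 10 frames per second.** This covers the long wait and resolves the brief steps after it. Aim for dye lifetimes around 300 s, since a lifetime equal to the mean wait loses half the events.

4. **Leave recycling factor out of one run.** RF1 can then return. Keep first and later bindings apart, because pooling them shortens the mean.

5. **Vary RF3 from zero to saturation.** Fit τ = 1/ka + (K + [RF3]) / (k0·K + k3·[RF3]), where ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are the rotation rates without and with bound RF3. Omit 1/ka for later bindings.

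6. **Fix k3 independently.** The plateau gives only 1/ka + 1/k3. Time rotation from the productive arrival of labeled RF3, ignoring earlier visits. Wild type should give about 3 per second.

7. **Exclude other slow steps.** Measure peptide release, normally about 0.5 s. Check that RF1 departs after rotation at similar rates for first and later bindings.

8. **Confirm in bulk.** With excess complexes and saturating RF3, active RF1 divided by the initial release rate should approximate the plateau.

These planning values rest on short peptides and one stop codon. The cause of activation is unknown, so measure it for each variant.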